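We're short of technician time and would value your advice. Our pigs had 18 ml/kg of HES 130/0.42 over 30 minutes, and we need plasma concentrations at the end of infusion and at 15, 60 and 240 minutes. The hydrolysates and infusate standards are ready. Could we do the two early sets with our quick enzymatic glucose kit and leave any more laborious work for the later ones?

Your early sets need the extra work too. Circulating HES becomes more substituted mainly during the infusion itself, and your kit cannot detect substituted glucose. Its shortfall is therefore largely established by your first draw.

Run the o-toluidine total-glucose assay on all four sets and the standards, and use those concentrations everywhere. As a rough guide, they should exceed the kit's by 15–30%, both immediately after infusion and at 240 minutes. Switching assays midway would lower your apparent peak and make the decline look too slow.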